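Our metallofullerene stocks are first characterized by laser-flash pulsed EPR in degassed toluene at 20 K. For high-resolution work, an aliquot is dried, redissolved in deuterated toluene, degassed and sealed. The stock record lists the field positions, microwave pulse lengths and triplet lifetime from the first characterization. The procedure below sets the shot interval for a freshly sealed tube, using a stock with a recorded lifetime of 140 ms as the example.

1. Treat the recorded lifetime as belonging to the original solvent. Hydrogen-free cages can decay so slowly that the roughly 1 s⁻¹ removed by deuterating the glass makes a visible difference. For triplets of 10 ms or less, it is negligible.

2. Multiply by 1.4 for setup, giving about 200 ms. An increase of around a third is plausible, although few data support it.

3. Wait at least τ ln(1/r) between shots, where r is the fraction allowed to remain. For 1%, this means about 0.92 s. The stock value would suggest only 0.64 s and could leave excess triplets.

4. Always acquire a fresh decay, since the multiplier is only a guide. Space shots 2 s apart and sample delays through at least 1 s.

5. Take τ from the thermalized tail, because the early signal also reflects polarization loss. This requires spin–lattice relaxation to be much faster than the tail.

6. Update the interval, then double it as a test. An unchanged lifetime and single-shot amplitude indicate adequate recovery.

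7. File the result under its solvent and isotope, keeping the original entry, because each describes its own glass.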